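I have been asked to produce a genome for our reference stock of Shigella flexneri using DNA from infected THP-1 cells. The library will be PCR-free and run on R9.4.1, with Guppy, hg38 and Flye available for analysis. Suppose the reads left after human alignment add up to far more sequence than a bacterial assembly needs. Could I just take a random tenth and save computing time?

A random tenth would be the same mixture in a smaller file. I also can't read that surplus as bacterial depth, because human sequence survives subtraction. Feeding the whole remainder to Flye gives bogus plasmids made of human repeats and ties the chromosome up with the biggest plasmid.

What I need is positive evidence for each read. Shigella's Dam enzyme provides it by methylating adenines at its recognition sites, and THP-1 cells have no Dam. So I'll run Guppy's all-context model, hold on to the tags, drop the hg38 matches, and require at least one Dam site with 6-methyladenine in each remaining read. Dcm calls won't serve, since they don't sort unaligned reads usefully.

Even if only around a tenth passes, this selection gives a chromosome and plasmids matching the known genome. I should allow for a few chromosome pieces of uncertain orientation. The untangling might come from shedding human reads, or from favouring longer, cleaner ones. Either way, Flye gets the Dam-marked reads.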